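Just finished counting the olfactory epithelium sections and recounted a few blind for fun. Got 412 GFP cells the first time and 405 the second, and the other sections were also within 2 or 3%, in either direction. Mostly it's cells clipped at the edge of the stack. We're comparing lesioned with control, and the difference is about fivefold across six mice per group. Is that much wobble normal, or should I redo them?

That much wobble is normal, and you don't need to redo them. Going from 412 to 405 is a difference of 1.7%, and agreement within 2 or 3% is good for manual counting. The differences run in both directions, so there's no sign of drift, and they are tiny beside a fivefold effect.

To finish up:

1. Keep the original counts, and use the recounts as your repeatability check.
2. Average the sections within each mouse, so that n is six per group, and plot all twelve animals. Welch's t-test on log-transformed values suits a fold change, provided there are no zeros.
3. If you normalise, use length of epithelium, since a lesion changes its thickness and therefore its area.
4. Say in the methods that blind recounts of a subset agreed within 3%.

For the next experiment, you can trim the edge disagreement by counting cells whose nuclei touch the top, left or first plane of the stack, and excluding those touching the opposite faces. There's no need to apply that to this set.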